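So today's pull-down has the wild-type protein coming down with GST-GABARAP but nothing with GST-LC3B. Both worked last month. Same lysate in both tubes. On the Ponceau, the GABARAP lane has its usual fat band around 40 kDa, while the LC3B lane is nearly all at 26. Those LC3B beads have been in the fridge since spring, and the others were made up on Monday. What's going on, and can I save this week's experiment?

Your GST-LC3B has been cleaved during storage. The fusion should run at about 40 kDa, and 26 kDa is free GST, which stays on the beads after proteases cut off the LC3B. The GABARAP result shows that your lysate is fine, and you can probably still finish this week.

If you or a neighbour have frozen GST-LC3B, bind it to fresh glutathione beads for an hour at 4 °C, wash and repeat. Otherwise, start a culture tonight, dilute it tomorrow and induce at an OD600 of about 0.6 with 0.2 to 0.5 mM IPTG for four hours at 30 °C. Purify cold with protease inhibitors, and confirm the 40 kDa band by Coomassie before using any sample.

Snap-freeze the remaining lysate now, or transfect more cells today if it's gone. Repeat with LC3B, GABARAP and GST alone side by side, using 5 to 10 µg of intact bait each. Today's GABARAP result stands, and the failed lane even serves as an informal GST control, but it says nothing about LC3B binding.

Store the new protein eluted, dialysed free of glutathione and frozen at −80 °C in single-use aliquots with 10 percent glycerol, and load beads the week you need them.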